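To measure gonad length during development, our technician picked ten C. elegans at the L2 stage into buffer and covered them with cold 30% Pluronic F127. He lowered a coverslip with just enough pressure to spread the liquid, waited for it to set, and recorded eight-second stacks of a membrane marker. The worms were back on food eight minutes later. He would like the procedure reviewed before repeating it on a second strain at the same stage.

The procedure is appropriate, and he can keep it. The question to ask of any such mount is whether the animals can crawl through the gel. Adults can, at something like 120 µm in five seconds, and stopping them takes a gap of about 30 µm that presses them to half their thickness or a little less. These worms are L2 larvae, for which the resistance of the gel is enough. Spacer beads and firm pressure are unnecessary.

For the second strain, he should follow these steps.

1. Dissolve F127 in cold water at 30% w/v and store it at 4°C.
2. Transfer about ten larvae to 10 µL of buffer on a slide.
3. Put cold solution around that drop and on a coverslip. Complete the mount within two minutes, since the solution gels at around 12°C.
4. Lower the coverslip with its coated face down, and flatten the gel gently.
5. Leave it to set at room temperature, ideally near 25°C, and record stacks with the same settings as before. Aim to finish within ten minutes.
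6. Lift off the coverslip, dissolve the gel with buffer, and pipette the larvae onto a plate.

Labs have had mixed success with F127 mounts, so a brief check on his own microscope is sensible. He can follow one landmark in several larvae at eight-second intervals, matching his stack duration. Internal structures may shift a few microns even in a stationary animal, and he can register the slices if that blurs the ends of the gonad. He should also confirm that recovered animals move like siblings that were never mounted.

He can then trace each gonad from tip to tip and compare lengths between strains, treating each worm as one observation. The stacks he already has belong in that analysis.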